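Fly larvae expressing inactive tetanus toxin can be oddly lukewarm about a pheromone, possibly because of indirect toxicity. They are the usual controls for larvae whose neurons are silenced by active toxin, so the full behavioural loss is understated.

Uncoated steel, the control for an antiviral coating, can itself deplete recoverable virus over long wet contact, making a good coating appear idle until both are compared with plastic. In each case, the comparator does some of the treatment's work.

Exercise.

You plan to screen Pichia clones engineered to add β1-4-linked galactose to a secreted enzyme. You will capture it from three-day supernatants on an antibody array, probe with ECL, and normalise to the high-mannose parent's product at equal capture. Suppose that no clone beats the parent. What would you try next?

Solution. A flat comparison can mean that both sides are active. The parent occupies the steel's position, and if its product binds ECL, you might discard successful clones.

Yeast protein showing only high-mannose N-glycans can bind ECL, GSL-1 and EEL, with the first two sometimes favouring it over galactosylated protein. Mannose may explain this, but findings are inconsistent across labs, so check the parent against buffer-only spots.

Because the clones may share this binding, merely lowering the baseline could create false hits. Compare each product after β1-4-galactosidase and mock digestion, rechecking capture. A successful clone should lose signal, while the parent should not. Confirm galactose by mass spectrometry before choosing which clones to keep.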